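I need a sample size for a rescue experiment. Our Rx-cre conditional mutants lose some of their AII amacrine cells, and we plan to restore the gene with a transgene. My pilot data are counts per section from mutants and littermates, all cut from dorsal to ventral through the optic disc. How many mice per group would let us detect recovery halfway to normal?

Counts like yours arise from a mixture of deleted cells and cells that escaped Cre. Rx-cre can be complete nasally yet mosaic along your cutting plane, which shrinks the deficit you would use to calculate power. That bias is not established for every colony, so first stain oriented wholemounts for the target protein. Repeat the pilot in nasotemporal sections, keeping fully deleted nasal fields separate and matching their position in controls. If adult AII cells normally express the protein, co-stain survivors to identify escapers. Calculate group size from the nasal deficit and its variation between mice.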